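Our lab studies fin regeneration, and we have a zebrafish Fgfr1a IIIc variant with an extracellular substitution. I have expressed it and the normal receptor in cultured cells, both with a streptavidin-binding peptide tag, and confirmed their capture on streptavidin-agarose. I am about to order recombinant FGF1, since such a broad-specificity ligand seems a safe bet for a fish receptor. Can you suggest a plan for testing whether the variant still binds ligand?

A quick FGF1 experiment could tell you that the variant binds when it does not. FGF1 can cling to streptavidin-agarose without any receptor, and that material ends up in your eluate. Order FGF2, which is the better first choice on this resin despite being more basic.

1. Prepare equal volumes of normal-receptor beads, variant beads and empty beads.
2. Rotate each with 5 µg FGF2 for one hour at 4°C.
3. Wash in lysis buffer with 0.3% Nonidet P-40, and finish with PBS.
4. Elute with Laemmli buffer and detect ligand and receptor by western blot.
5. Subtract the empty-bead ligand signal from each sample, then divide by its receptor signal.

Support for these conditions is limited, and you should not assume that they transfer to zebrafish. Interpret the variant only if the normal receptor recovers far more FGF2 than empty beads do. Otherwise, revisit resin volume and wash number. If the two receptors look alike, lower the dose, as saturation can conceal weaker affinity.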